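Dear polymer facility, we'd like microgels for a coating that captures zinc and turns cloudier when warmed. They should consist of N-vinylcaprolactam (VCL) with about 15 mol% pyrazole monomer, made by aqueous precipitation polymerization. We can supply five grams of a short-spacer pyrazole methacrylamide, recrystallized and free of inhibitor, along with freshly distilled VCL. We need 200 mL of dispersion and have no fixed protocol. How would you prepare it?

Inhibitor is the customary worry with supplied monomers, but yours will both be purified.

Our concern is that your two functions come from separate ingredients, one much more reactive than the other. The front-runner in such a mixture can form a finished-looking material alone, which then delivers only one function.

Here you could get the zinc-binding groups and lose the optical switch. Charged together at 15 mol%, your methacrylamide can exclude VCL, giving uniform, nearly pure comonomer particles that ignore temperature. Its pyrazoles probably sit so near the backbone that growing chains are too hydrophobic for VCL. You might then blame the coating process for a fault in the synthesis.

If you can change monomer, we'd use a long-spacer pyrazole methacrylate, which follows the feed at this loading. Otherwise, we'll initiate VCL and crosslinker first and introduce your compound about three minutes later. The product will still be somewhat enriched, so we'll measure a dialyzed, dried, weighed pilot sample by proton NMR against an internal standard, and tune the delay and feed. Before scaling up, we'll check that it shrinks and becomes more turbid between 20 and 50 °C, and recovers on cooling.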